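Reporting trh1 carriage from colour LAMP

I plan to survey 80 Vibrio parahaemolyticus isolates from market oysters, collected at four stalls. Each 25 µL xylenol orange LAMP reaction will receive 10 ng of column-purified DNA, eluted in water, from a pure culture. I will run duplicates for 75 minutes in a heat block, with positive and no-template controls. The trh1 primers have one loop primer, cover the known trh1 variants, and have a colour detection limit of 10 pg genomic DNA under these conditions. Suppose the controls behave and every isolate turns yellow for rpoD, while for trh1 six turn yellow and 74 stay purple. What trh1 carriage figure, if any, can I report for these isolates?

Your 74 purple isolates would have gone through the same culture, purification and incubation as the six yellow ones, so the first issue is whether anything besides gene absence could keep them purple. Ten nanograms is roughly two million genome copies and a thousand times your detection limit. Having only one loop primer slows amplification, but your limit already reflects that under these conditions. Even a tenfold error in DNA measurement leaves ample margin.

Because the colour depends on acidification, buffer carried in with samples could hold them purple while a separately prepared control changed normally. Your DNA is column-purified and eluted in water, though, and every extract turns the rpoD reaction yellow. That shows each one permits both amplification and the colour change. Primer mismatch would escape the rpoD check, but you cover the known trh1 variants, and an undiscovered allele is an ordinary limit of any targeted assay.

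For the positives, a 75-minute incubation gives nonspecific products some opportunity to appear. However, your no-template controls stay purple, as do 74 isolates supplying the same amount of closely related DNA, and sporadic contamination would be unlikely to select both duplicates of just six. The related trh2 gene differs enough that cross-amplification across LAMP's multiple binding sites is unlikely, and nothing you describe points to it.

Isolates from one stall may be related, which would matter for estimating prevalence across markets or oysters. You are asking about these 80 isolates, however, and relatedness does not alter that count.

You can report that 6 of 80 isolates, or 7.5%, were trh1-positive by colour LAMP. I am confident that the design supports this figure, and you can run the survey as planned.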